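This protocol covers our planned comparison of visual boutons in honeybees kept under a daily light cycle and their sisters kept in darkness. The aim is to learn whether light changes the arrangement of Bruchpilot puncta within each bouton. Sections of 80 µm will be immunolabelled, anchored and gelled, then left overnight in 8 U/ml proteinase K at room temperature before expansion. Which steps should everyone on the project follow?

1. Label before gelation, because omitting this round has not been validated.
2. Follow digestion with another two days each in primary (1:500) and secondary (1:250) at 4 °C, then expand. Expansion generally dims specimens, and relabelling appears to help despite the protease, albeit anecdotally.
3. Pilot this on one brain, since the gain is uncertain. Compare with single labelling at equal depth and settings, corrected for swelling, and confirm that a no-primary gel stays dark.
4. If specific signal increases, relabel both rearing groups. Otherwise, label both once.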